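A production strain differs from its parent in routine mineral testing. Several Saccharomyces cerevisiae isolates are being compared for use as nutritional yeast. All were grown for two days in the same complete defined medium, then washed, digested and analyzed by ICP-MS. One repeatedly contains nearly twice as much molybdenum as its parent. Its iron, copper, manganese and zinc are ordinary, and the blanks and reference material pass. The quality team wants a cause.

Test the isolate for iron deficiency before investigating molybdate or sulfate transport. Compare it with its parent for growth under iron chelation and for iron-regulon induction. Then regrow it with extra iron and, separately, extra copper, and see whether growth and Mo return to normal.

An ordinary iron reading does not settle the matter. In nutrient-sufficient yeast, faulty high-affinity iron uptake can raise Mo without significantly moving Fe, Cu, Co, Mn or Zn. Poor copper supply can do the same, because that uptake system needs copper.

The main competing cause is mitochondrial dysfunction, particularly if K and Mn are low, although it can also raise Mo alone. Plate on glycerol with and without each supplement. A failure to grow that neither metal corrects points toward mitochondria.

Evidence for an isolated Mo rise is limited to one screen in synthetic medium, so run a FET3 deletion and the iron-limited parent through your process. Uptake defects can also lower Fe or Cu, so flag isolates with either decrease. Do not extend this reading to organisms that use molybdenum.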